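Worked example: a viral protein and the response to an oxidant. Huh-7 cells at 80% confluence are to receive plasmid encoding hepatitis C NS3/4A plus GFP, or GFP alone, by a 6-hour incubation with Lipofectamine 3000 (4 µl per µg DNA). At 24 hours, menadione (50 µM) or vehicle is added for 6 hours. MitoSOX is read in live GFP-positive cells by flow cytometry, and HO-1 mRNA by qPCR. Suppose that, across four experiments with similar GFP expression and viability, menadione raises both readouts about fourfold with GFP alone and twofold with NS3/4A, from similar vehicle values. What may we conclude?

The obvious reading is that NS3/4A blunts the response to menadione. Both the mitochondrial oxidant signal and the induction of a stress-responsive gene are smaller, and they were measured by independent methods.

Lipid and plasmid DNA can themselves stress cells, so could transfection explain this? It would have to affect the two groups unequally, for example by raising the NS3/4A baseline and thereby shrinking its fold change. Here both groups receive the same reagent ratio and exposure, and GFP expression, viability and vehicle values are all similar. Any stress remaining 18 hours after the incubation ends is a shared background, and cannot reasonably account for a fourfold rise in one group and a twofold rise in the other.

The reading therefore holds. In these Huh-7 cells, NS3/4A expression roughly halves the fold increase in MitoSOX signal and HO-1 mRNA caused by menadione, without appreciably changing resting levels. We may conclude that it attenuates the induced oxidative stress, by a mechanism these measurements leave open.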